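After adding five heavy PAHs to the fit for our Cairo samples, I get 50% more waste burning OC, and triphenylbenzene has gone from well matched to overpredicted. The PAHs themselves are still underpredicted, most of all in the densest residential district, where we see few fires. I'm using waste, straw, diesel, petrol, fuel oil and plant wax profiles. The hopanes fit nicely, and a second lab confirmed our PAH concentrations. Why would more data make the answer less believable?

You're probably missing a PAH-rich source. The model inflates waste burning to supply those PAHs, and triphenylbenzene, as only one weighted constraint, gets overshot. I wouldn't trust the extra 50%.

My first candidate is domestic gas or LPG combustion, which follows housing density and can supply heavy PAHs with little OC and no hopanes. Next are charcoal burning and motorcycles or tuk-tuks, although oily exhaust should disturb your hopane fit.

Add each profile in turn, starting with gas (natural gas can stand in for LPG). A good candidate should fix the PAHs, bring triphenylbenzene back towards its measured value and contribute most in that district. If gas does, keep it even if its OC is tiny and chi-square barely moves. Residuals that track levoglucosan would favour solid fuel, while roadside peaks would favour a different petrol profile.

If nothing works, leave the five PAHs out of the fit, report their excess as unassigned, and show both runs.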